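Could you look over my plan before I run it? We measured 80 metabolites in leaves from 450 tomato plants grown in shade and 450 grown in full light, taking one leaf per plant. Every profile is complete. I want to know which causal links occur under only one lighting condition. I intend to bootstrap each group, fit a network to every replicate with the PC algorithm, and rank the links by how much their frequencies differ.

Your plan suits these data. A comparison like this needs extra care when one group is much larger than the other. The larger group then reveals weak shared links that the smaller one misses, making them look condition-specific. In that case, you would bootstrap both at full size to find links unique to the larger group, and subsample the larger only when seeking links unique to the smaller. You have 450 plants on each side, so sample size gives neither an advantage and there is nothing to match.

Go ahead and draw 450 plants with replacement from each group, a few hundred times, using identical PC settings throughout. For each link, record the fraction of fits containing it. Rank shade-only candidates by f(shade) − f(light), and light-only candidates by the reverse. The same two frequency tables serve both questions.

To set a cutoff, simulate network pairs with known differences and 450 observations each, and take the score that maximizes F1. Treat the resulting lists as leads, since the scores are heuristic.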